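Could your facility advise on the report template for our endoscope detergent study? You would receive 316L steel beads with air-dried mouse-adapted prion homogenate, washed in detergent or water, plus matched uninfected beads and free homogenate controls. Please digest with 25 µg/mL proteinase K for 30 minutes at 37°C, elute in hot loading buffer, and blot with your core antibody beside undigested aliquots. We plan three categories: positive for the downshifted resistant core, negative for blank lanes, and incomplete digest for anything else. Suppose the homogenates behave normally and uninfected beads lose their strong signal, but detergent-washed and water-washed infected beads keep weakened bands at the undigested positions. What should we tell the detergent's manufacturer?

Your template would call this an incomplete digest, so I would first ask whether the enzyme actually failed. The free homogenates behave normally, which shows that the proteinase K is active. The uninfected beads lose a strong signal, which shows that it can digest ordinary PrP dried onto this steel. Those blank lanes also argue against bead debris or protease bands being picked up by the antibody. What survives is therefore specific to the infected material.

Why would it not shift? The familiar downshift requires the protease to reach and remove the flexible amino terminus while the core resists. That is dependable in suspension, but aggregates dried onto metal may have those cleavage sites buried or held against the surface. Accessible molecules could be degraded or released, while shielded ones remain full length until hot loading buffer strips them off. That would give weakened bands at the original positions. Infected tissue could simply carry more PrP or dry into a less penetrable film, so I am unsure of the mechanism, but even then infection-associated PrP has survived the wash.

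I am fairly confident, then, that requiring a downshift would file real residual contamination as a technical failure. Add a category for protease-resistant PrP retained without a shift, and reserve incomplete digest for runs where the matched controls fail to digest properly.

Tell the manufacturer that protease-resistant PrP, probably prion-associated, remained on the steel after both detergent and water washing, and that the test does not support a claim of prion removal. Any advantage over water would need quantitative comparison across replicates. The blot does not measure infectivity, so an inactivation claim would require a bioassay or validated cell assay on the beads themselves.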